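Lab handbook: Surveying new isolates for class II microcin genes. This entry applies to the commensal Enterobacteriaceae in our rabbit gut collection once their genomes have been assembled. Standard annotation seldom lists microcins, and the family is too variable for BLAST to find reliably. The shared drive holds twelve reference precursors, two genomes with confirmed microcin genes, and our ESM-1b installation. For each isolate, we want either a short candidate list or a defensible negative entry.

1. Collect six-frame open reading frames of 30–150 residues, because annotation can skip them.
2. Average ESM-1b embeddings over residues for each frame and full-length reference. Never unit-normalize them, as that makes Euclidean ranking equivalent to cosine.
3. **Sort by Manhattan distance, Σ|qᵢ − xᵢ|, lowest first.** This step matters most. Across a genome, cosine can lose a real microcin with every reference, so repeat any negative search that used it. Raw Euclidean distance is also acceptable.
4. Confirm top-five recovery in both complete control genomes, excluding self-matches. The evidence is limited and other labs' findings vary, so check your own setup.
5. Plot the nearest 50 distances per reference. Repeated top-two hits followed by a gap deserve attention first.
6. Expect false positives, so look for a 15–18-residue double-glycine-type leader, hydrophobic positions −4, −7 and −12, roughly 12–26% glycine, and neighbouring genes for a peptidase-containing ABC exporter and membrane fusion protein.
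7. Enter "not detected" only after passing step 4 and searching separately for the exporter, since finding one suggests a missed microcin.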